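When two users depend on one limited supply, adding more of one can deprive the other. In developing fly wings, an overexpressed active receptor lowers a signal that it raises in cultured cells, probably by drawing a shared partner away from a native receptor. An addition can therefore undo something already in place.

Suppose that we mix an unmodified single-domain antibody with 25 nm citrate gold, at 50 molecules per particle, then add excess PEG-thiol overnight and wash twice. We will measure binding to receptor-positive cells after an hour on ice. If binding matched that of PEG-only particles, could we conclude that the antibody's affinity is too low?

The second coating needs the surface holding the first, so adding it may also subtract. Gold is the shared partner here, thiol the newcomer, and antibody the resident. We could reject a good binder that is simply missing.

Overnight backfilling and washing can leave adsorbed antibody undetectable, probably by displacement, even from an unsaturated surface. Findings differ among labs, so check before judging affinity:

1. React antibody with 20 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate overnight at pH 8.6 and 4 °C, giving it a sulfur anchor.
2. Incubate with gold for two hours, backfill and wash. Treat unmodified antibody identically.
3. Strip with DTT, heat with SDS at 95 °C for 15 minutes, and pellet the gold.
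4. Run the supernatants against unmodified and PEGylated standards, expecting roughly 25 anchored antibodies per particle.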